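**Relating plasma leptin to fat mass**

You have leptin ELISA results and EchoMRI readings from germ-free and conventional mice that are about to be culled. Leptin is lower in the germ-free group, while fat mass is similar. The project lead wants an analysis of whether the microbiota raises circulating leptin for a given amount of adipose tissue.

**Risk:** A quick analysis could credit microbes with altering leptin regulation when the germ-free mice simply have less fat.

**Cause:** Their oversized caeca add an inconsistent, sometimes large, amount to scanned fat. The error survives body weight correction, and repeat scans after caecum removal can distort conventional values upwards.

**Remedy:** Have one worker remove the caeca out of sight. A second, blinded worker then weighs interscapular brown, inguinal and visceral fat, cut to standard boundaries. Compare these depots first, then model leptin on group and summed depot mass. Scans alone cannot settle the question.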